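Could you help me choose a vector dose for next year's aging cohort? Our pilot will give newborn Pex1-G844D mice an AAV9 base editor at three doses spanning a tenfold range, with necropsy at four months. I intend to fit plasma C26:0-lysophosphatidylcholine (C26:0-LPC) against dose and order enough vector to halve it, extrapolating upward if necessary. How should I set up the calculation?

A C26:0-LPC value comes from measuring one intact lipid, whereas a total C26:0 value pools the fatty acid from free and esterified forms. In your model, editing brings the liver total close to normal by four months but leaves C26:0-LPC unreduced in both liver and plasma. This holds over a tenfold dose range in which every dose eventually corrects about half the liver alleles. Your curve would be flat, pushing you toward more vector for livers that are already recovering.

Build the calculation this way instead.

1. Include vehicle-treated mutants and wild types matched for age and diet.
2. Measure liver editing, fat staining, total liver C26:0 and phytanic acid. Use tissue for total C26:0, since its plasma level falls only mildly.
3. For each of those two lipids, calculate recovery from group means as (vehicle − treated) / (vehicle − wild type). A value near 1 means near normal.
4. Track C26:0-LPC separately into old age, as it is not yet known which markers best predict lasting health.

Order the lowest dose that consistently gives plateau editing, near-normal histology and recovery near 1.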